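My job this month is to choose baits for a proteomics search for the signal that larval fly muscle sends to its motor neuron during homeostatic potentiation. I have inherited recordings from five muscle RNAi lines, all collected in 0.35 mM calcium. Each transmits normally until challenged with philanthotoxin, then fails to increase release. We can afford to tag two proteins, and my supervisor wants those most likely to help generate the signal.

Good baits should act in induction, and these recordings cannot tell me which do. Ranking by severity could waste both tags, since a complete block, even one originating in muscle, can disappear in physiological calcium.

Before ordering anything, I will put every line and its control under two-electrode voltage clamp at 1.5 mM calcium, treated and untreated, with constant magnesium. Clamping stops nonlinear summation from masking deficits. Quantal content is mean evoked current divided by mean miniature current, and halved miniatures should double it within a genotype. I will also compare baselines.

Lines that recover get intermediate concentrations and a bath swap: toxin at 0.3 mM, followed by immediate recording at 1.5 mM. Full compensation, backed by recovery at high calcium in a GluRIIA background, would indicate an expression problem and lower that bait's priority.

Lines that fail throughout while controls compensate go first, although their failing stage remains unknown. Recovery is documented for just one pathway, so each of the five needs its own test.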